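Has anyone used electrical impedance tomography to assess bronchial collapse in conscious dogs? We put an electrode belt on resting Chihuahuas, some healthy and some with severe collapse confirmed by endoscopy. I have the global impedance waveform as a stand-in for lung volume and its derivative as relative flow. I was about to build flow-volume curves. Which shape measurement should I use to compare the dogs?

Measure the shape against time. Severe collapse can produce rapid emptying followed by a lengthy dribble of air, which barely registers along a volume axis and may leave no scoop.

Find when expiratory flow drops back below 25% of its maximum. Divide the time from there to the next sustained inspiration by the whole expiratory duration. Also calculate the time average of volume still to be exhaled, as a percentage of tidal volume. Expect the first to rise and the second to fall. Relative units cancel, but exclude pauses and validate your belt's results against blinded endoscopy.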